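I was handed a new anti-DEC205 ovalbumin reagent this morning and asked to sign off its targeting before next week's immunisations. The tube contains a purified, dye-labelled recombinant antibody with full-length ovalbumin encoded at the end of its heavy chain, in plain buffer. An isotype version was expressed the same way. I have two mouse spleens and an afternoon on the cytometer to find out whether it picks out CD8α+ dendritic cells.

Most people would start by staining both dendritic cell subsets beside the isotype and blocking the receptor. Is there any reason for me to do more?

There would be if the antibody carried a chemically coupled minimal epitope. The short class I ovalbumin peptide can bind dendritic cells on its own account and leave staining that receptor blockade cannot clear. Attached phosphorothioate CpG can do likewise, even on a fusion protein. But my antigen is the whole protein, genetically fused, and there is no oligonucleotide on it. Neither cause is present, so the ordinary check will do, without cargo competitors.

I will titrate both reagents on ice, choose a dose below saturation and compare CD8α+ with CD8α− cells. A parallel tube gets 100 µg/ml unlabelled anti-DEC205 for 15 minutes beforehand. If the CD8α+ cells stain preferentially, the block brings them down to baseline and the isotype stays low, I will record the binding as DEC205-specific and sign it off.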